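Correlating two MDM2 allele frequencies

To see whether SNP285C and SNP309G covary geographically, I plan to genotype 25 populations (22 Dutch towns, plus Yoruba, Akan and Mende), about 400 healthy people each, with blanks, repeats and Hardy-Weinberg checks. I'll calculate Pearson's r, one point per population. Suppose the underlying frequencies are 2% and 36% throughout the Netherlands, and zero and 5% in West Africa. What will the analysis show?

The scatterplot will contain two clusters: 22 Dutch points around 2% SNP285C and 36% SNP309G, and three West African points at zero and about 5%. Without sampling error, there would be only two distinct positions, and r would be exactly one.

Sampling noise weakens this somewhat. With 800 chromosomes per population, the Dutch standard errors are about 0.5 percentage points for SNP285C and 1.7 for SNP309G. These are small relative to the continental gaps of 2 and 31 points, and combining the between-cluster and within-cluster variation gives a rough expected r of 0.8.

The main problem is that the usual significance test treats the 25 points as independent evidence. The Dutch towns are repeated samples of the same frequencies, as are the African groups, so there is effectively one geographical contrast. Any two alleles that were both substantially commoner in the Netherlands would correlate similarly, whether or not they were related. This accounts for nearly all the correlation, and blanks, repeats and Hardy-Weinberg checks cannot reveal it.

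SNP285C also occurs on the SNP309G haplotype, so a sample that happens to contain more C alleles tends to contain slightly more G alleles. That contributes an expected correlation of only about 0.2 among the Dutch towns, usually undetectable with 22 points, and reflects shared sampling error.

The analysis will therefore show a strong positive correlation, roughly 0.8 with a nominal p well below 0.001, but it will establish only that both alleles are commoner in the Netherlands than in West Africa. The clusters should be plotted and reported separately. Testing broader geographical covariation requires populations spanning different ancestries and frequencies, with adjustment for their relatedness, while linkage is better assessed from individual genotypes.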